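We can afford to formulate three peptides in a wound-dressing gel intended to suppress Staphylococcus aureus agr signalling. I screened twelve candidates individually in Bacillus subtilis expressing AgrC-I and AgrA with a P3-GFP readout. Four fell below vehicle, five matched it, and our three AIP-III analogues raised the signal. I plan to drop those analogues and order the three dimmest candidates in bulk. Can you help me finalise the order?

Hold the order and keep those analogues. AIP-III inhibits AgrC-I in S. aureus, yet alone in B. subtilis it gives around 70% of the cognate response, and its relatives may also activate. Basal AgrA activity can narrow your window to roughly twofold as well, so this screen establishes neither native direction nor strength.

Titrate all twelve against a fixed dose of AIP-I. Shortlist those that lower fluorescence per OD600 relative to AIP-I alone. Test that shortlist and all three analogues in a group-I S. aureus reporter, then buy the best three inhibitors there.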